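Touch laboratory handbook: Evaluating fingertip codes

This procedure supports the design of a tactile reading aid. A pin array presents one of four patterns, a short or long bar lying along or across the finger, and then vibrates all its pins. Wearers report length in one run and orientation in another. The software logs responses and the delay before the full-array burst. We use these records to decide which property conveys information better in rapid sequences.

Do not simply drive every pattern equally and tune overall accuracy. The burst may obliterate short bars, allowing "I felt nothing" to stand in for "short". Length would then look superior because orientation offers no such shortcut.

1. Ask first only whether a bar occurred. Omit it on half the trials to measure false alarms, and mix patterns and delays unpredictably.
2. Obtain each wearer's sensitivity to each bar at each delay as d′ = z(hit rate) − z(false-alarm rate). An average would bury the imbalance.
3. Compare bars where detection is partial, because universally felt or missed bars look alike.
4. Above all, raise the amplitude of poorly felt bars, or alter the burst, and remeasure until sensitivities agree. An unfelt trial then favours neither answer.
5. Freeze those amplitudes for both runs, choosing shared delays that leave room for success and error.
6. Repeat detection during the evaluation, since this precaution has little direct evidence behind it.

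Equally detectable bars can still differ in how clearly they convey length and orientation.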